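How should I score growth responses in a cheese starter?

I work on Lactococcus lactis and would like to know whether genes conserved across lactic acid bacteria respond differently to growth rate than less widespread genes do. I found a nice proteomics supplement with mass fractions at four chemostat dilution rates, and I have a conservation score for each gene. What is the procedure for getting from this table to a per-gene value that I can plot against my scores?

Begin by finding more tables, because that will matter most. Slopes from one experiment reflect its medium and measurement errors, and a sizable share can point the other way in the next. Your plot could miss a real trend or show its opposite.

1. Collect every steady-state, wild-type dataset, batch or continuous, whose fastest growth is at least twice its slowest. Aim for dozens of conditions altogether. Ribosome profiling counts if synthesis is an acceptable stand-in.

2. Map everything to one reference genome. Divide mass fractions by molecular weight and rescale each sample to sum to one.

3. In each dataset, retain genes detected in at least half the conditions. Add a pseudocount near the smallest detected fraction. Since zeros can then drive a fit, also try treating them as missing.

4. Regress ln(fraction) on growth rate within each dataset, using three or more conditions, and save the slope k and standard error SE. Merging the tables first would let laboratory offsets imitate growth responses.

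5. For genes present in most datasets, calculate Σ(k/SE²)/Σ(1/SE²). This is your score. Inspect the weights, because four points can line up by chance and swamp better evidence.

6. Report how often signs agree, and show the conservation trend for each dataset as well as for the combined score.

7. Draw about 100 random subsets of conditions at each of several sizes, rebuild the scores, and plot their correlation with conservation against size. Noise pulls correlations toward zero, so a curve still strengthening at the end means the real association is probably stronger.

The cutoffs and weights are practical defaults. How much extra conditions help is not established for every species, so let step 7 tell you for yours. Also, disagreement between studies may be real regulation. The score averages over environments and will not answer a question specifically about, say, lactose limitation.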